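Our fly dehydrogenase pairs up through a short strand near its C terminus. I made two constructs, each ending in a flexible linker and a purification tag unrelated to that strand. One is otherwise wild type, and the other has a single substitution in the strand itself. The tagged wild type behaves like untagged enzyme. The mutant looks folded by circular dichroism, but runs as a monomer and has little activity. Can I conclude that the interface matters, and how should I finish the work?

Yes, the ordinary reading applies. A dimer-breaking substitution can mislead when it is placed in an extra, tethered copy of the interface motif and assumed to make that copy inert. The copy faces an intact site at high local concentration and may still cover it, which is why such experiments need a scrambled tail.

Your extension contains only a linker and an unrelated tag. The substitution lies in the real interface, on both would-be partners, and your wild-type comparison shows that the tag is tolerated. You have nothing to scramble, so finish with the standard checks.

1. Prepare both proteins again independently, and confirm their purity and concentration.
2. Compare initial rates over a range of substrate concentrations, using equal amounts of enzyme in the same buffer.
3. Confirm their oligomeric states in that buffer, as near to the assay concentration as you can.
4. Check by thermal unfolding that the mutant is stable at the assay temperature.

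If the pattern holds, report that disrupting this interface impairs both dimerization and activity.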